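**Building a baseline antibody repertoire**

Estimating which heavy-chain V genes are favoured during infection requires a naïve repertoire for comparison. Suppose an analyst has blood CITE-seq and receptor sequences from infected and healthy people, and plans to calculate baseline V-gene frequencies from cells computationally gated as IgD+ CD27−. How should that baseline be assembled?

Verify the cells before counting their genes. This gate can include many memory-classified cells, in disease-dependent proportions, so the baseline may already reflect antigen selection. Laboratories report differing purity, and reinspecting the gating markers cannot establish yours.

In several donors per group, compare heavy-chain isotypes and mutation counts with memory controls. Slight mutation alone is inconclusive. Accept the gate if all groups are unswitched and nearly unmutated. If memory-like sequences are common, reclassify using RNA, protein and receptor data together, and calculate each donor's frequencies from the naïve cells only.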